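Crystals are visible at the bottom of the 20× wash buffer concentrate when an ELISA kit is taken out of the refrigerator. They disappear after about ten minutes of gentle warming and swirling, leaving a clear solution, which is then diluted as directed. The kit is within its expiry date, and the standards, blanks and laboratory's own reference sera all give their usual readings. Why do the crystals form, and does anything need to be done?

The crystals are buffer salts that come out of solution in the cold. This is normal, and nothing needs doing beyond the warming and swirling already described.

A 20× concentrate holds a great deal of salt, and some components, particularly sodium phosphate in phosphate-based buffers, are much less soluble at 2 to 8°C than at room temperature. Warming redissolves them unchanged. The clear solution and the usual readings from standards, blanks and reference sera show that the buffer is working, so the results stand.

The one thing that matters is dissolving all the crystals before measuring any concentrate out. Pouring liquid off the top would make that batch too weak in those salts and leave the remainder too strong.

To save the wait, take the bottle out first when setting up, or store the concentrate at room temperature if the insert allows.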